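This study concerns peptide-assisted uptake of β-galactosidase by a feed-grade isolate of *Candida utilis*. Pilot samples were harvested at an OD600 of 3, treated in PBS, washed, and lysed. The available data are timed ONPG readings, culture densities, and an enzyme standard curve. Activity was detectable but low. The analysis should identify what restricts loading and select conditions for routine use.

A quick reading would blame the wall and recommend spheroplasting, adding fragility without demonstrated benefit. With Xfect, intact cells acquire roughly as much enzyme, so all samples will retain their walls.

The primary contrast will be salt-free 10 mM MES, pH 6.0, against PBS, because buffer should matter most. Each buffer will be crossed with early-log (OD600 below 1) and mid-log harvests from YPD. Suspensions of 4 × 10⁷ cells/mL will receive 5 µg of enzyme, precomplexed for 30 minutes at room temperature, for one hour at 30°C.

Before lysis, cells will be washed, exposed to 1% trypsin in PBS for five minutes at 37°C, and rewashed. The endpoint will be OD420/(minutes × assay mL × OD600), calibrated against standards and compared with matched controls lacking peptide. Free-enzyme assays in both buffers will distinguish altered catalysis from altered delivery.

We anticipate that early-log cells in MES will give somewhat more than twice the standard PBS activity. That expectation rests on one strain, so our own replicates will determine the choice. We will not infer cytosolic delivery from lysate activity.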